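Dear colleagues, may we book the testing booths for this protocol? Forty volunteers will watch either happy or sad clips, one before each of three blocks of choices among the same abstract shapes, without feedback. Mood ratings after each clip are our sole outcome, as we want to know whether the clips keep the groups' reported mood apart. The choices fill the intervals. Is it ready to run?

You are applying one stimulus repeatedly, and a familiar challenge often does less than a new one. In infected cells, for instance, an acidification blocker can cut virus yield when added midway yet spare it when present throughout, possibly because cells compensate.

Repeated mood clips can similarly lose their hold on choices while still shifting ratings, which is why critical choice trials belong in the first block. That may well happen to your volunteers, but it can mislead only someone who draws conclusions from the choices. You measure reported mood directly each time. Keep your three equal blocks, compare the ratings as planned, and book the booths.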